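A hasty reader, finding few short DNA strands after a magnetic-bead cleanup, would conclude that few were made. Yet at around 40% isopropanol, most single strands under 40 nucleotides never bind and are poured away.

Likewise, mitochondria spun out of flies lacking parkin show little of a damage mark that is plentiful in the whole animal, probably because the damaged ones enter discarded fractions. Both procedures change proportions by keeping things unequally.

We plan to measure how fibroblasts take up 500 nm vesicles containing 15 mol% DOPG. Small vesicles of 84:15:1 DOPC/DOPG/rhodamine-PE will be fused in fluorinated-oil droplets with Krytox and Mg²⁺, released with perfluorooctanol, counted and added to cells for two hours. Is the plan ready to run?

Here too, one phase is kept and another abandoned, so anything that leaves preferentially will be underrepresented.

| Case | Selective step | Depleted |
|---|---|---|
| DNA | Bead binding | Short strands |
| Flies | Centrifugation | Probably damaged mitochondria |
| Vesicles | Fusion and release | DOPC and dye |

The last row is known from measurement: both are retained about a third as well as DOPG, perhaps escaping into the oil. Uptake credited to 15% DOPG would belong to more negative vesicles with 33–40%.

Run a pilot first. Compare starting mix and product by LC-MS with internal standards, divide each target fraction by that lipid's relative retention, and rescale to 100%. Expect to start near 5.5% DOPG. This correction is untested, so try 4%, 6% and 9%, and confirm the finished composition before dosing cells.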